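About a day after nitrogen is withdrawn, the nitrogen-fixing cells of Anabaena stop lighting up with fluorescent RNA probes. Another day on, they light up again. You might think their genes had taken a break, but probably their fresh envelope shuts the probes out for a while.

Or take a receptor tagged with green fluorescent protein. Inside a lysosome it can remain invisible, even in fixed cells, until you add detergent, possibly because neutral buffer can finally reach the acid-dimmed tag. In each case, something enclosed looks like something absent.

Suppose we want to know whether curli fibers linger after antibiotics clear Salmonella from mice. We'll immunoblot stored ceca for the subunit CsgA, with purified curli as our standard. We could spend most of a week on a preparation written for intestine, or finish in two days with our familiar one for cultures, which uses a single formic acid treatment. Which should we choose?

Think of the acid as the probe or the buffer, trying to get in. The obstacle may be tissue debris, though that hasn't been proved. We do know that gut curli can come through one treatment too large to enter the gel. Your standard would look fine, your monomer would be missing, and you'd announce that curli disappears along with the bacteria.

So spend the week. In the hood, disperse each washed pellet in 500 µL of 90% formic acid. Freeze it at minus eighty for an hour, lyophilize for 24 hours, and do all that twice more with fresh acid to free the monomer and dimer. Leave the wells on when you transfer, with uncolonized tissue alongside to check specificity. If only the well lights up, send that sample back for more rounds.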